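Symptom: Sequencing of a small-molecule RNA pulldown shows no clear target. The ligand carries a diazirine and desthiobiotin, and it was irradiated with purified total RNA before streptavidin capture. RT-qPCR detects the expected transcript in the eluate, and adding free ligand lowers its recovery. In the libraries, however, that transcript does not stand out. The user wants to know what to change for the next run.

Remake the probe with a small terminal alkyne, crosslink it, and only then click on desthiobiotin azide. Sequence it against a matched diazirine-alkyne control without the ligand. A preinstalled tag or its linker appears to bind RNA weakly, and irradiation fixes those contacts, so unrelated transcripts can bury the target. Competition can still succeed because real binding continues alongside this background. Accept losing about half the material to clicking and cleanup. Evidence for the effect is narrow, so confirm by RT-qPCR that target recovery improves relative to unrelated transcripts.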